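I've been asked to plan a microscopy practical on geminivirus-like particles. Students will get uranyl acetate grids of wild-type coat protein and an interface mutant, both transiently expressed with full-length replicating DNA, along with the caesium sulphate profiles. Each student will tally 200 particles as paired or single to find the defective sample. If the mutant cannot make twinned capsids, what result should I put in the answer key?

The tally names an object from its silhouette. In a mixture, anything else with that silhouette joins the count, so the category swells. Automated pollen scoring has this trouble when stained blobs, probably expelled cytoplasm, pass for viable grains and raise the apparent viability.

What else could look like a twinned capsid? Two complete shells side by side. With full-length DNA, protein that cannot build the geminate interface can still make these doubles in abundance, probably tethered by shared DNA. They band like wild type too, since density mainly reflects the ratio of protein to DNA. My students could well declare both samples normal.

So the key should predict that both may show plenty of pairs, and I'll preview the grids because mutants may differ. I'll change the tally to geminates, doubles, singles and ambiguous particles, with criteria learned on wild type. Two rounded outlines make a double. Only a pair divided by a straight line across its full width counts as geminate, and that column should be empty for the mutant.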